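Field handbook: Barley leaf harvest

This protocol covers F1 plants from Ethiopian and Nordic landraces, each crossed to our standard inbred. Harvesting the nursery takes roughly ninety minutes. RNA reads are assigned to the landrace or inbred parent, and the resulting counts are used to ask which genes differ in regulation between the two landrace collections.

1. Plant the collections in pairs within randomised blocks, and harvest pair by pair. Alleles respond unequally to changing conditions, so order can shift more ratios than ancestry does.
2. Write down order, time, team and position, because the analysis depends on them.
3. Fit precision-weighted log2(landrace/inbred) against collection, block, team and cubic order within team, to absorb drift. Count the order-responsive genes, since drift varies between harvests.
4. If the collections were harvested consecutively, mark the results confounded and repeat, because adjustment cannot reliably separate time from ancestry.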